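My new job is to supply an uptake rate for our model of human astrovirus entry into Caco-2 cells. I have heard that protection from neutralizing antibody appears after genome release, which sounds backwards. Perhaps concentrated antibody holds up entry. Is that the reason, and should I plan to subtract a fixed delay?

The lag does occur in one human astrovirus, at least. The antibody step probably contributes, since one serum gives twice the half-time of one monoclonal. But obstruction is only a guess; antibody might instead inactivate virus already entering. I cannot justify a subtraction.

I will measure foci with and without our antibody after 0, 30, 60, 120, 180 and 240 minutes, confirm a nearly blank zero, and interpolate where their ratio crosses one half, adding warmed points to bracket it if necessary. The modelers will get an escape time, and uptake will stay a separate parameter.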